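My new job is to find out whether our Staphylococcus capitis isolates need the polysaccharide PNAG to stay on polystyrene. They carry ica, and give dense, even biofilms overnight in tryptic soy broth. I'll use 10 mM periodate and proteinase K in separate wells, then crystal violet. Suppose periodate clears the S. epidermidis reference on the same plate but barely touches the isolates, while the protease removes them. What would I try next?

Everyone would ask whether the periodate had gone off, but a cleared reference would answer that.

The weak link is that I'd be treating exposure to a reagent as removal of its target. With a long molecule those can be very different things. Its units may be changed while the links between them survive, and the network may hold as before.

In S. epidermidis, PNAG-dependent biofilms can sit through periodate, probably because opening the sugar rings leaves the backbone whole. Even there the evidence is mixed, with some labs finding every biofilm they test sensitive. For S. capitis I have only a suspicion, but the polymer and the chemistry would be the same. If it applies, I'd write "protein matrix" and drop a component that the cells need. Protease sensitivity wouldn't justify that, since one biofilm can require both.

So I won't take periodate resistance as proof that PNAG is unnecessary, however well the reference behaves. Next comes dispersin B, which cleaves PNAG. I'll start at 20 µg/ml for 30 minutes at 30°C, with matched buffer wells, and repeat periodate and proteinase K in parallel. Since carrying ica doesn't prove production, I'll also dot blot extracts with anti-PNAG antibody. If periodate is missing something, I should find blot-positive isolates that resist it yet come off with dispersin B. Those that also come off with the protease I'll record as mixed.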